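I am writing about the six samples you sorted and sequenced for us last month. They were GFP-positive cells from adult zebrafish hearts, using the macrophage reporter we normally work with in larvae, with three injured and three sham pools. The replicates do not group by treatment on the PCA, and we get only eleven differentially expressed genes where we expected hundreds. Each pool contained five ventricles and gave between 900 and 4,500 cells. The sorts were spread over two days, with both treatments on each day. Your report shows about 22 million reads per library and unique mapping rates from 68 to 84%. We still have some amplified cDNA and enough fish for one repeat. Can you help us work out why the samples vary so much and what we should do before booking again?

The likeliest cause is that the pools contain different cell mixtures. Larval macrophage reporters can be less specific in adults (mpeg1 also labels B cells), and autofluorescent cardiac cells can enter the gate. Uneven amplification from low input comes next.

Before rebooking, we suggest these checks:

- Compare macrophage (mfap4, c1qa), B cell (cd79a, pax5) and cardiomyocyte (myl7) markers across libraries.
- See whether the PCA follows those markers, cell number, genes detected, duplication or sort day, and include day in the model.
- Co-stain injured and sham sections for GFP and a macrophage marker.

If composition varies, add a second marker, a viability dye and a GFP-negative gating control. If input is responsible, sort equal numbers directly into lysis buffer, ideally with four pools per treatment. Keep the cDNA for marker qPCR, as resequencing is unlikely to help.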